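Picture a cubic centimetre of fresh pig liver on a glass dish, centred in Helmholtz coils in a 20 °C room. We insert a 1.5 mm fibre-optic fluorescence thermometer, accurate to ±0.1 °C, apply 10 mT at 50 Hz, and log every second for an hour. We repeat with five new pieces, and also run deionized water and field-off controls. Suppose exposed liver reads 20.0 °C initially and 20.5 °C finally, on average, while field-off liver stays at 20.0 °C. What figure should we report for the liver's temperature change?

A fluorescence thermometer reads temperature from the light emitted by a phosphor at the tip of an optical fibre. With no metal leads in the sample, it neither picks up induced voltages nor heats appreciably in this field, so we can trust it while the coils run. The rise is five times its stated accuracy, and the field-off liver gives us no drift to subtract.

We therefore report a mean change of +0.5 °C over one hour, against 0.0 °C with the field off, together with the standard deviation across pieces.

We should describe this as warming with the coils energised. At 50 Hz and 10 mT, the induced electric field in so small a sample is roughly 0.01 V/m, enough for far less than a millionth of a degree in an hour. Heat from the windings could readily supply half a degree, and a similar rise in our deionized water would point to that source. The measured change in the liver remains +0.5 °C.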